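Dear Student,

Read hastily, a tracing experiment in young mouse cortex says that every unlabelled neuron projects within the forebrain. But small injections into the descending pathways miss the earliest-born cells, which then land in the wrong class and can reverse the apparent birth order.

Transfection offers a similar trap. Mix several plasmids, and many cultured cells expressing one will not detectably express the rest, for reasons nobody knows. The mechanisms need not be alike: in each case, a tool's reach is assumed without being counted. That brings me to your project.

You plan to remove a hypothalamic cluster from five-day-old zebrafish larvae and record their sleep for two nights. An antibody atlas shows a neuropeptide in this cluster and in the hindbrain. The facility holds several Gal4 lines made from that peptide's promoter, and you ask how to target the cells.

Your atlas describes what cells contain, whereas your experiment depends on which cells a tool reaches. Members that escape can keep a population working. A Gal4 line could skip your cluster as the tracer skips early neurons, and bright hindbrain labelling would vouch for it no better than one plasmid does for another. Normal sleep might then wrongly clear cells you never removed.

For your fish this is only a suspicion, but flies give it weight. One sNPF-GAL4 line lights up the mushroom bodies yet rarely labels the six clock neurons per hemisphere reported to contain sNPF. Limited counts suggest about none in females and fewer than one in males, even with a strong, antibody-stained reporter. So stain five-day larvae from each line for the peptide, score the effector's tag within each cluster cell, and choose a line only if it covers nearly all of them.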